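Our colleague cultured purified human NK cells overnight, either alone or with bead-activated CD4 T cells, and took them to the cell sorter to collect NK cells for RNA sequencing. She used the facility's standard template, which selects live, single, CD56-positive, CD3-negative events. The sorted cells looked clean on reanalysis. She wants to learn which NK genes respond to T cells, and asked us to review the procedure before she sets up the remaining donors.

The template needs changing. NK cells can acquire CD3 from activated T cells and stain dimly for CD4. Her gate could send anywhere from a twentieth to two fifths of them to waste, probably those that made contact, and clean reanalysis cannot reveal that loss. She should label the purified NK cells with CFSE before mixing, wash thoroughly, and use that batch in both conditions. She should then sort live, CFSE-positive singlets regardless of CD3 or dim CD4, confirming CD56. Applying her old template to these events will show her actual overnight loss.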